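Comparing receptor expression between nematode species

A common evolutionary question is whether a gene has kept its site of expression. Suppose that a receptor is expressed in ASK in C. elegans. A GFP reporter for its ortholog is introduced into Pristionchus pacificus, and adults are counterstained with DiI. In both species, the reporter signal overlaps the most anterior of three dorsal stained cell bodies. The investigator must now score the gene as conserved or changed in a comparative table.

The score depends on whether the two labeled cells are homologs, and here they probably are not. DiI reveals ASK, ADL and ASI in C. elegans, but most likely ADF, ASK and ADL in P. pacificus. One extra stained cell at the front and one fewer at the back leave the row looking unchanged. Matching by rank would therefore record conservation where expression appears to differ. It would also make a gene that had stayed in ASK seem to have moved to ADL.

Settle cell identity without using the receptor as evidence, and score it afterward.

1. Trace the stained axons in P. pacificus. ADL's stays out of the amphid commissure and makes a lateral entry into the nerve ring, where it branches up and down.
2. Confirm in nontransgenic animals, where GFP cannot be confused with green dye, that DiO enters this posterior cell. The only other amphid neuron it should fill is the ventral ASJ.
3. Name the two cells ahead of ADL as ASK and, farthest forward, ADF.
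4. Test overlap with a reporter of another color. An ADF signal should coincide with Ppa-odr-7, which also labels AWC. An ASK signal should coincide with Ppa-odr-3, which also labels the putative AWA. Do not infer a marker's pattern from its C. elegans ortholog.
5. Follow the GFP-positive dendrite. Paired cilia on a bulbous base, around 14 µm from the nose tip, support ADF, though the pair may be too close to resolve.
6. Compare the species by neuron name, checking the middle cell for weak expression before declaring ASK negative.

If these checks agree, enter the reporter pattern as changed, with ASK in one species and putative ADF in the other. Note that the ADF homology depends mainly on ending shape and does not demonstrate a shared function. Restrict the entry to adults, because other stages need their own map.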